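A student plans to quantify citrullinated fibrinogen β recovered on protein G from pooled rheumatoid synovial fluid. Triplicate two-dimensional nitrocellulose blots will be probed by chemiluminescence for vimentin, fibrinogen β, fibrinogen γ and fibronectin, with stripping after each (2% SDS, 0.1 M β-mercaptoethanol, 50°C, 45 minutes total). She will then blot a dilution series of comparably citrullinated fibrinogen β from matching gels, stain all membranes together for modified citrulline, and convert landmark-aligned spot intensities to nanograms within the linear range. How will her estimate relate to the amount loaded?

The comparison depends on a nanogram of sample and a nanogram of standard giving the same signal, and these membranes will have different histories. The sample blots go through four rounds of probing and stripping, while the standards are freshly transferred. Nitrocellulose holds protein noncovalently, and warm SDS with mercaptoethanol removes some of the blotted antigen along with the antibodies. Staining everything together equalises detection, but cannot restore that protein.

The loss would have to be only a few percent per round to be negligible, which is optimistic for these conditions. As a rough illustration, losing 10 to 25% each time leaves about two thirds to one third of the starting material. Even if the 45 minutes covers all four strips, appreciable loss is likely. Triplicates will share the bias, and landmark alignment and a linear standard curve will not reveal it.

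Residual antibody or blocker could also alter the final signal, through background or masking. That is probably secondary, and a secondary-only check after stripping would expose leftover signal.

Her estimate will most likely be lower than the amount loaded, possibly by twofold or more, although the factor needs measuring. She should stain an unstripped sister blot for modified citrulline alongside the standards, using the reprobed blots only to identify spots. Alternatively, she can put the standards through the same blocking, probing and four strips. Comparing stripped and fresh dilution series would show how much is lost.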